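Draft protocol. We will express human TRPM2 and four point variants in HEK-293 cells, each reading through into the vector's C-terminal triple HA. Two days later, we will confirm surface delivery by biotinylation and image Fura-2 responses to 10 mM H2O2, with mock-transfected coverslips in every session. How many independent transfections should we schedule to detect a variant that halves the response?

Comments. Peroxide can raise calcium without TRPM2, but your mock coverslips will measure that background. The replicate count depends more on your reference, a modified protein standing in for the natural one. An appendage beside a working surface can change activity while leaving delivery intact, and giving it to every sample need not cancel the error. In fission yeast, a fluorescent tag on a wall-building enzyme partly corrects a division mutant, shrinking its difference from equally tagged controls.

Your appendage adjoins NUDT9H, a domain that human TRPM2 needs for opening. Probably by disturbing it, triple HA nearly abolishes the peroxide response and strongly reduces ADP-ribose currents, although the channel reaches the surface. You would be looking for half of almost nothing, and could call a damaging variant harmless. One HA copy largely restores function, so rebuild before scheduling.

1. Put a stop codon immediately after the first HA repeat in all five constructs, and confirm by sequencing.
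2. Compare single-HA wild type with untagged and mock cells, using 10 mM H2O2 for imaging, and 0.2 and 0.6 mM ADP-ribose at matched pipette calcium for currents.
3. Calculate the number of transfections from the response size and variation in that pilot.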